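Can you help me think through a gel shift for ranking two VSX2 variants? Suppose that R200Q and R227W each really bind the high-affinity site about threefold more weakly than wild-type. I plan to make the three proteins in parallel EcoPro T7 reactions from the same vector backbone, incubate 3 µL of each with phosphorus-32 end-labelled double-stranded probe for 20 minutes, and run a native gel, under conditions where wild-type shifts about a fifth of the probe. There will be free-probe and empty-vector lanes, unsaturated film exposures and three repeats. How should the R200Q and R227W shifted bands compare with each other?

Band strength will depend on both affinity and the amount of active protein in each 3 µL, so the first thing I'd consider is whether the separate reactions yield equally. With only a fifth of the probe shifted, you are far from saturating it, and a twofold difference in protein would give nearly a twofold difference in signal. However, these are single-codon changes well inside the same reading frame, with the same promoter and translation start, made side by side in the same extract. There is little reason for either to be made much less efficiently. With comparable DNA preparations, I'd roughly expect variation of a few tens of percent, which could swap their order in one repeat but is unlikely to create a large, consistent gap. A western of the reactions would confirm this, and is worth having before you attribute any unexpected difference to affinity.

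The other possibility is that one complex falls apart faster in the gel, since equal affinities need not mean equal dissociation rates. That would require substantially different kinetics, and nothing here suggests them. The gel also tends to stabilize complexes, so I'd only pursue this if one lane shows a smear between the bound and free probe.

The R200Q and R227W bands should therefore be about equally intense, at essentially the same position, and both clearly fainter than wild-type. Assuming protein is in excess over probe, wild-type's bound-to-free ratio of 0.25 falls threefold to about 0.083. Each variant should then shift roughly 8% of the probe, giving a band about 40% as strong as wild-type. Read small differences between the two as a tie.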